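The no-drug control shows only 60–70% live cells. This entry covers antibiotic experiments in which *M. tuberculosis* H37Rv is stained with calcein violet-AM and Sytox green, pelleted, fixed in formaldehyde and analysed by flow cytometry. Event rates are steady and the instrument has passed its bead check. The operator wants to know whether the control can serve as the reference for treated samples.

For an exponential culture, this is too low. The usual reading is about 90–95% calcein-only with 0–5% Sytox-only. Poor dye entry and fixative damage are unlikely explanations, because calcein crosses the envelope well and both signals withstand formaldehyde. Work through these checks in order.

1. **Redraw the gates.** Live cells pick up some Sytox background, so a boundary taken from unstained cells may slice through them. Use unstained cells only for the calcein threshold and the double-negative gate, which should hold over 95% of them. Extend a live polygon around the complete live cluster of an untreated, dual-stained sample. Outline dual-stained, heat-killed cells for the dead gate, leaving the remaining upper area as double-positive.
2. **Look up the culture's age.** Expect roughly three-quarters calcein-only at one week and around 60% at eleven days. Older cells mostly turn double-positive, while Sytox-only stays near 5% and colony counts stay high. Repeat the baseline with a young culture, and pair every treated sample with an equally old control.
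3. **Confirm the staining.** Calcein violet-AM should be freshly dissolved at one vial per 25 µl DMSO. Use 0.5 µl per 100 µl dilute culture, plus 0.2 µM final Sytox, for one hour at 37°C away from light.
4. **Confirm that fixation came afterwards.** Cells should be pelleted at about 2,900 × g for two minutes and held in buffered 4% formaldehyde for 30 minutes. Removal from containment requires locally validated inactivation.
5. **Check the optics.** Calcein needs 405 nm excitation with a 450/50 filter, and Sytox needs 488 nm with 530/40. Assess spillover using single stains.
6. **Test the correction.** Mixtures containing 0, 25, 50, 75 and 100% killed cells should return those values.

The reference range has a narrow basis in one laboratory, so verify it with young cultures if your medium differs or cells clump. Even with a sound control, drug-treated samples still require plating.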